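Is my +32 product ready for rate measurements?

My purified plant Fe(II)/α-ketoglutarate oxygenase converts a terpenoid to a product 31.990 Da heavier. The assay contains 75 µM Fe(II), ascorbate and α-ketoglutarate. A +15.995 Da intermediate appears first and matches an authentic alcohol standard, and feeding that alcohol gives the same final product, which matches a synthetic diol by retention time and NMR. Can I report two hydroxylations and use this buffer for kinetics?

The alcohol intermediate settles this, because it shows that the oxygen atoms arrive one at a time. A gain of 31.990 Da can also mean that an enzyme has installed O₂ as an endoperoxide. In that case, surplus Fe(II) can rearrange the product without changing its mass, and you would begin with only the iron that copurifies with the protein. Your route runs through an identified alcohol to an identified diol, so there is no peroxide product for iron to attack.

Report sequential hydroxylation and keep the 75 µM Fe(II). Prepare the iron and ascorbate stocks fresh, and include blanks without enzyme and without α-ketoglutarate. Calibrate each compound against its own standard, since their detector responses may differ.

For the first hydroxylation, vary the terpenoid concentration and measure alcohol plus diol while conversion remains below about 10%. For the second, supply the alcohol and measure diol. Fit each set of initial rates to v = Vmax[S]/(Km + [S]), and report apparent constants at your stated cofactor concentrations.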